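A flat injury marker in the outflow of a kidney chip looks like proof that a compound is harmless. The cells may actually be dying. That marker, KIM-1, must be both made and shed before we can collect it, and some compounds possibly interfere with the shedding.

A bacterial suspension that stays cloudy invites a similar error, that the cells aren't cohesive. To sink, though, they must also find each other and grow into sizeable clumps. Pack them together by centrifugation and they may prove hard to separate.

The mechanisms differ, but both tests ask more of the sample than our question does.

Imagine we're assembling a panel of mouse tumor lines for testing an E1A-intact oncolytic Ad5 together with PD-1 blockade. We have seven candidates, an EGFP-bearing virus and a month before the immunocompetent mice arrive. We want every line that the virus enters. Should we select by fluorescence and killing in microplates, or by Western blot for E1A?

What does the microplate ask beyond entry? It asks that infection proceed to abundant reporter or cell death. Those are our shedding and our sinking, and where they fail, we would call an infected line resistant and shrink the panel needlessly.

Analogy can't tell us whether such a line is worth having. Experience, so far with one line and backbone, says it can be. Cells with no EGFP, hexon or killing can make E1A, increase MHC I and CD80, and respond to the virus as tumors.

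Choose the blot. Sample at 24 and 48 hours across 0, 10, 100 and 1,000 PFU per cell, with an immediate-wash control. Admit every line with new E1A, and exclude only those blank at the top dose beside a positive human line.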